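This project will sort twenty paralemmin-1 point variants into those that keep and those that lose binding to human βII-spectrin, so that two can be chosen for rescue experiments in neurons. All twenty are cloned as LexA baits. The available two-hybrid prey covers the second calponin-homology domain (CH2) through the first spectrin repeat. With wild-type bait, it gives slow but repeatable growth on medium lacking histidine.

**Prey selection.** No variant will be scored until the wild-type signal is strong. Near the detection limit, a slight defect and a complete loss both give an empty plate. The present prey lacks CH1 but retains the first helix of CH2, which can suppress binding by itself.

We will therefore build a prey that begins immediately after that helix, aligning to mouse residues 185–411 and keeping the remaining CH2, linker and first repeat. A matched prey corresponding to 169–411 will test the helix's effect.

**Scoring.** Both preys will be plated with wild-type bait at 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole. If the shortened prey is stronger and stays negative with empty bait, variants will be ranked against it by the highest concentration tolerated. These ranks are not affinities.

**Controls.** Weak combinations will be immunoblotted. Equivalently shortened paralogues will help reveal stickiness caused by cutting the fold.

**Interpretation.** A variant that fails in yeast may still function in neurons, so rescue will be treated as a separate question.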